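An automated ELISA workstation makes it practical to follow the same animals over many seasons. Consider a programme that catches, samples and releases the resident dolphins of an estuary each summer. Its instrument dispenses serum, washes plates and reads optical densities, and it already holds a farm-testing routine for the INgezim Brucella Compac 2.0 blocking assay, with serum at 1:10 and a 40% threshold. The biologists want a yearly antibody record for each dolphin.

The usual choice is to reuse the stored routine, since a blocking assay needs no species-specific conjugate, but this puts false positives into the record. At 1:10, several unexposed dolphins in every hundred may cross the threshold, and 1:5 is considerably worse. Other serum components probably obstruct the kit's antibody, and precise pipetting cannot prevent that.

Reprogram the instrument to deliver 95 µL of diluent and 5 µL of serum, giving 1:20 in the well. Leave the threshold at 40%. Do not go to 1:40 for extra safety, because true positives start to disappear there.

This setting is provisional, as it rests on few infected animals, and it may miss a dolphin that has only just responded. To verify it, have the workstation prepare duplicate twofold dilutions from 1:5 to 1:40. Load culture-confirmed sera alongside dozens from previously seronegative captive dolphins without wild contact or suggestive illness. Plot inhibition, 100 × (1 − sample optical density / negative control optical density), for both groups. Save the dilution that finds the most infected animals while leaving every negative below the threshold.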